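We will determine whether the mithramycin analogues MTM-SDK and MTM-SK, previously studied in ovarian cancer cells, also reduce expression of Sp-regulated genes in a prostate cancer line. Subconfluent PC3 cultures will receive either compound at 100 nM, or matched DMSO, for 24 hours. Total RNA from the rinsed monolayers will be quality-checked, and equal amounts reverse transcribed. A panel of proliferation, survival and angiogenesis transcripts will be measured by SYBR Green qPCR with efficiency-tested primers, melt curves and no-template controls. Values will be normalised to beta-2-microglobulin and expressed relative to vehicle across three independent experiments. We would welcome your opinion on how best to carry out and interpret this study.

If this study gave a wrong answer despite clean melt curves and blanks, I would look first at the denominator. These compounds bind GC-rich DNA and affect many promoters, and none of those controls would reveal a fall in the reference transcript. A twofold fall in beta-2-microglobulin would hide a twofold repression of a target. However, its promoter depends mainly on interferon-responsive, NF-κB and MHC class I regulatory elements, and its message is fairly stable, making it a sensible choice here. Since you reverse transcribe equal amounts of RNA, you can check its raw Cq values. A consistent shift approaching one cycle would matter, whereas a few tenths would not overturn severalfold repression.

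The other route to error is attributing every decrease to Sp displacement. General transcriptional slowing or cell injury would preferentially deplete short-lived messages, including many proliferation and angiogenesis transcripts. At 100 nM for 24 hours, some secondary growth effects are plausible, although rinsing removes detached dead cells and the RNA check guards against gross degradation. This limits the mechanistic claim more than it threatens the finding that expression fell.

I would proceed as planned, keeping vehicle cultures subconfluent at harvest and recording viable cell numbers and RNA yield. Use DNase treatment or intron-spanning primers, confirm the reference against a second stable transcript, and analyse the ΔCq values with efficiency correction where needed. Including a few short-lived transcripts with little Sp dependence would help you judge selectivity.

The likeliest result is that both analogues reduce many of the Sp-regulated transcripts, by amounts that vary between genes. With a steady reference, you can conclude that their repressive activity extends to PC3 cells and is consistent with interference with Sp-dependent transcription. Showing direct displacement would require promoter occupancy measurements, and ranking the compounds' potency would require a concentration series.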